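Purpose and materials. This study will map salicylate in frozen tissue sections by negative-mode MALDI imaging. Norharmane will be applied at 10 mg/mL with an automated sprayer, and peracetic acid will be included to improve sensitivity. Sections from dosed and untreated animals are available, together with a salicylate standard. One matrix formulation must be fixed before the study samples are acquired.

Peracetic acid raises salicylate signal only in a narrow range near 5 mM, where crystals are finest; 1 mM barely helps, and 10 mM underperforms plain matrix. Because broad dilution steps can skip this range, we will compare 0, 2, 3.5, 5 and 7 mM over triplicate salicylate spots on untreated tissue. We will divide mean m/z 137.02 intensity by the additive-free value and inspect the coatings microscopically. Selection requires small, uniform crystals and improvement exceeding replicate variation, with ties resolved downward. The precise optimum is not established.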